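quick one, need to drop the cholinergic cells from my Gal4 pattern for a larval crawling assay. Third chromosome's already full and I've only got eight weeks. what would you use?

I'd use a cholinergic Gal80 on the second chromosome, provided you can get a mapped insertion now. Check before ordering, because the commonly used Cha3.3kb-Gal80 is on the third, as are insertions in ChAT itself. Eight weeks gives you about four generations at 25°C, allowing for shipping, so aim for two or three to build the stock and one for the assay.

If you can't find one this week, there are two good alternatives:

- Use the usual third chromosome Cha-Gal80 and make room by swapping your effector for an insertion on the second. This is often easiest, since common effectors exist on both, and Gal80 can sit opposite a third chromosome driver without recombination.
- Use a cholinergic LexA with LexAop-Gal80 if you can obtain both off the third, ideally already combined. Otherwise, the extra transgene will eat your spare time.

Use homozygous parents or balancers you can score in larvae, such as CyO-GFP and TM6B with Tb, since Curly won't help you. Run a UAS-GFP cross alongside and stain for ChAT, because promoter fragments can miss some cholinergic cells. Include larvae carrying Gal80 and the effector without Gal4 as a crawling control.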